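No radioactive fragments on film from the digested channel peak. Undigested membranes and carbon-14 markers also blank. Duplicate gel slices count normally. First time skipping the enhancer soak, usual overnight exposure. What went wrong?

Skipping the enhancer is almost certainly what did it. The slices count normally, so the label is in the gel, and the blank markers put the failure at detection. Tritium betas barely escape a gel, and carbon-14 is recorded much less efficiently without a fluor. The enhancer converts that energy into light, which is what your usual overnight exposure relies on.

For the next exposure:

1. Run any remaining sample and fix the gel for about 30 minutes. Keep any Coomassie staining light, because the dye absorbs some of the emitted light.

2. Soak in enhancer as directed, typically 15 to 30 minutes for an aqueous product. If you have run out, use 1 M sodium salicylate for 30 minutes, after washing the acid out with water so it doesn't precipitate.

3. Dry completely under vacuum at 60 to 80 °C, without prolonged heating.

4. Put the gel directly against blue-sensitive film and expose at −70 or −80 °C for your usual time. Preflash the film if you want to compare faint bands quantitatively.

You may be able to rescue the existing gel. If it is still wet, just soak it now. If it is dried, rehydrate it in water, ease off the backing paper, treat with enhancer and dry it again. It may crack, so rerunning is better if you have sample to spare. Without enhancer, carbon-14 may show after days to weeks on film, or much sooner on a phosphor screen. Tritium needs a special uncoated screen, and an ordinary intensifying screen won't help either isotope.

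If the markers are still blank with enhancer, develop a scrap of film exposed to room light. It should turn black, and if it doesn't, replace the developer or try another processor. Meanwhile, counting 2 mm slices along a lane will give you the fragment profile.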